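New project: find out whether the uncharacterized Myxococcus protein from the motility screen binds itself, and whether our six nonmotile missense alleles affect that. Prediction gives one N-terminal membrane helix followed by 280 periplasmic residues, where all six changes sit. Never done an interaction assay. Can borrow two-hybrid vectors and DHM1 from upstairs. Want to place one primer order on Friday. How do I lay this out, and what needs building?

Use the borrowed system, but compare the alleles in the periplasmic domain alone, expressed in the cytoplasm. Full-length fusions can stay blue despite a real defect, possibly through membrane crowding or bridging by host proteins. Clone all 280 residues from the helix's periplasmic edge, with no signal peptide, into pKT25 and pUT18C, which both tag the N terminus.

Before ordering, check the boundary with SignalP and DeepTMHMM. A cleaved signal peptide or lipoprotein signal would need replacing with a true membrane anchor in full-length fusions. Check for likely disulfides too, since a domain that needs them won't fold in the cytoplasm and should be tested full length.

You need sixteen constructs: the wild-type domain, six mutant domains and full-length wild type in each vector. On Friday, order cloning primers (two forward and one shared reverse, with XbaI and KpnI if neither cuts your gene, checking both frames and keeping the stop), sequencing primers for each vector, and six partially overlapping mutagenic pairs. If you have the mutant strains, skip those pairs and amplify the alleles directly. Use GC buffer and 3 to 5% DMSO for Myxococcus DNA, and clone in XL1-Blue at 30°C with glucose.

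Test both wild types first. Cotransform DHM1 and spot three colonies on LB with ampicillin (100 µg/ml), kanamycin (50 µg/ml), X-gal (40 µg/ml) and 0.5 mM IPTG for 24 to 48 hours at 30°C. Include the zip pair, empty vectors and, for full length, an unrelated membrane protein partner.

If the wild-type domain clearly beats the negatives, test each allele against itself and wild type by liquid β-galactosidase assay, blotting to exclude instability. Confirm differences by crosslinking the full-length protein in cells. A white wild-type domain is inconclusive, so fall back on that crosslinking or on purifying the domain for SEC-MALS.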